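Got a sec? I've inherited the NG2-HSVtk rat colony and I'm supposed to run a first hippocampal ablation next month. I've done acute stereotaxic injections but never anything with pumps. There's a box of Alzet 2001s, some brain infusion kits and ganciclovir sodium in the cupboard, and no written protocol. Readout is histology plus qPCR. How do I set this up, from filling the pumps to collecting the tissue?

I'd infuse the lateral ventricle for two days at 10 mg/ml, which gives 240 µg daily from the 2001 (about 200 µl at 1 µl/h). That can remove nearly all hippocampal NG2 glia, probably because survivors divide to replace lost neighbours and become vulnerable to the drug. Speed varies between labs, so pilot a few rats first, with saline-infused transgenics and ganciclovir-infused wild types as controls. Check that your licence covers pumps, and have someone supervise the first implant.

The day before, dissolve ganciclovir in sterile water and dilute in saline, checking the dose against the line's original paper. Handle it as a cytotoxic, and watch for crystals, since it is alkaline and can precipitate when chilled or neutralised. Match the vehicle pH. Sterile-filter, fill each pump upright, and weigh before and after to confirm at least 90% filling. Attach the filled catheter and cannula without bubbles, then prime overnight in sterile saline at 37°C.

Under isoflurane with analgesia, open a subcutaneous pocket behind the shoulder blades. For adults, aim 0.9 mm behind bregma, 1.5 mm lateral and 3.5 to 4 mm below the skull, checking with dye in a cadaver first. Fix the cannula to thoroughly dried skull with an anchor screw and dental cement, leaving catheter slack for neck movement. Weigh daily and watch for wound breakdown or seizures.

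Collect at days 1 and 2, since inflammation and substantial neuronal loss can appear even that early and will affect your qPCR. Perfuse with cold PBS, cut the brain coronally through the hippocampus, and snap-freeze dissected hippocampus from one block for RNA, keeping sides separate. Fix the other in 4% PFA for four to six hours, as NG2 staining tolerates overfixation poorly, then move it to 30% sucrose. Check the cannula track, tubing connection and residual pump volume.

Stain for NG2 with Olig2, counting double-positive cells because pericytes and debris also carry NG2. Add PDGFRα, NeuN and Iba1, and measure Cspg4, Pdgfra and Il1b against two reference genes. If depletion is poor despite good delivery, run the full seven days, then try a 14-day pump.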